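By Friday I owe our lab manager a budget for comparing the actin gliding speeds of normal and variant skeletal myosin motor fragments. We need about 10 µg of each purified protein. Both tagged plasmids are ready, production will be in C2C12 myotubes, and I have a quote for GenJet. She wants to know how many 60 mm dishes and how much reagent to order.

GenJet paired with myotubes is what catches my eye. Its recommended suspension protocol compromises differentiation, so any budget built on that protocol would buy very little myosin. I must cost the work around adherent myoblasts transfected at roughly 95% confluence.

One dish takes 5 µg plasmid and 20 µL GenJet, complexed for 15 minutes at room temperature in 500 µL serum-free DMEM. That goes onto cells whose medium I have replaced with an equal volume of serum-free DMEM. I then allow 20 minutes at 37°C, add 5 mL growth medium, and wait 3.5 hours. A rinse and seven days of daily differentiation medium, containing 2% horse serum and 1 µM insulin, complete the culture.

Assuming around 0.25 µg purified protein per dish, I need 40 dishes per construct and 1.6 mL GenJet overall. If the target means active protein, I should double both, since about half may be inactive.

Yields vary widely and the supporting evidence is slim. I will purify a small batch of each before placing the full order.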